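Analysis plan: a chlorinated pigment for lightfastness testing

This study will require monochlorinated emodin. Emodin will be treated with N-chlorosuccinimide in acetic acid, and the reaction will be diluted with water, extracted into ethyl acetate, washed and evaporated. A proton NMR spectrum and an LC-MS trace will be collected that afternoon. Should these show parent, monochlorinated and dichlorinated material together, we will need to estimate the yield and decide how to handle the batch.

The first crude spectrum will be accepted as the outcome of the reaction, and purification will follow directly.

An early spectrum does mislead after emodin is sulfonated with oleum. The di- and trisulfonated products in that crude shed their extra sulfonic acid groups over about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. N-Chlorosuccinimide in acetic acid installs no sulfonic acid groups, so our products have none to shed. No holding period or repeat crude spectrum is scheduled.

1. We will identify the components by negative-ion LC-MS. Emodin has a nominal m/z of 269, the monochloride 303 and the dichloride 337. The chlorine isotope patterns will support these assignments.

2. We will weigh the whole crude and prepare the NMR sample from a weighed portion with a known amount of internal standard, allowing full relaxation between scans.

3. For each component, we will divide a resolved integral by the number of protons it represents. Dividing that value by the corresponding value for the standard, and multiplying by the moles of standard, gives the amount in the tube. Scaling to the whole crude and dividing by the starting moles of emodin gives the yield.

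4. We will select an eluent by thin-layer chromatography, separate the mixture and retain any unreacted emodin for reuse. Overlapping fractions will be purified again.

5. We will locate the chlorine by carbon and two-dimensional NMR, because mass alone cannot distinguish positional isomers. Isolated and NMR yields will be reported separately.

6. We will use the crude composition to adjust the next run. Substantial dichlorination will call for less reagent or slower addition, while substantial unreacted emodin will call for more time or slightly more reagent.

The batch will go onto the column as soon as the eluent has been chosen.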